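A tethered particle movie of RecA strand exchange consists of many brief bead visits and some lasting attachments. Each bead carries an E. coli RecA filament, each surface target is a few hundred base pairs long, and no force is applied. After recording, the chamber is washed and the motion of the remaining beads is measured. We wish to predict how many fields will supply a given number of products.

Let each field contain E encounters that outlast free diffusion. A fraction p survives washing, and a fraction q of the survivors moves like a full-duplex standard. Each field thus yields Epq products, and N products require F = N / (Epq) fields.

Since q is around two-thirds, it offers little room for improvement. The decisive term is p. For an ordinary blunt target at pH 7.5, p is near zero, and F becomes impractically large. At pH 6.5, which favors RecA nucleation, p is roughly 0.05.

To raise it further, shorten the outgoing strand so that 35–40 nucleotides of the anchored strand, complementary to the invader, remain unpaired at each end. Invasion is probably easier there, and p becomes about 0.1–0.2 even at pH 7.5. Gel-purify this hybrid, since bare anchors would inflate p without exchange.

Taking p = 0.15 and q = 0.65 for 15-minute recordings gives F ≈ 10N / E, or ten encounters per product. These provisional values should be replaced by pilot measurements, and they do not extend to long or supercoiled targets.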